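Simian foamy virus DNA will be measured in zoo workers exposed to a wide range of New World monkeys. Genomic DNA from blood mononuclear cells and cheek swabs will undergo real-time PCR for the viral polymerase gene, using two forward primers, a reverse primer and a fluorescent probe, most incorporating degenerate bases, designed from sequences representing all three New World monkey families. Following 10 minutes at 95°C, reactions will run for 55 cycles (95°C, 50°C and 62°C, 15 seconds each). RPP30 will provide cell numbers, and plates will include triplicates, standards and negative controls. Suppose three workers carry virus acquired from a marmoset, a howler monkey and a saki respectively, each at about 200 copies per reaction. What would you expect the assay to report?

My first question is whether one assay can recognize all three viruses. Foamy viruses have largely diverged alongside their hosts, and a marmoset, a howler and a saki represent Cebidae in the broad sense, Atelidae and Pitheciidae. An assay designed from just one lineage could easily miss the others. Here, though, the design includes all three families, targets the relatively conserved polymerase gene, and uses two forward primers and degenerate bases. Annealing at 50°C also tolerates some remaining mismatches. An unsampled strain could have a damaging change at a primer's 3′ end or under the probe, but nothing given makes that the likely outcome.

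I also wonder whether 200 copies is enough, since degeneracy lowers the concentration of each matching oligonucleotide. That amount is well above the range where random sampling causes dropouts. With good efficiency I would expect a signal at roughly cycle 30 to 35, so even a delay of several cycles would leave ample room within 55. Such a delay matters more for quantification, because each cycle of lag relative to the standard means about a twofold underestimate.

The permissive annealing and long run could produce nonspecific products, but these would generally not bind the probe, and contamination should show up in the negative controls. I would not expect either to obscure this much target.

I therefore expect the assay to report all three workers as positive, with consistent triplicates in any blood or cheek sample containing that input. Estimates should be on the order of 200 copies per reaction, possibly a few-fold lower for a less well matched strain, and can be expressed per cell using two RPP30 copies per diploid cell. The assay will not identify which monkey each virus came from, which would require sequencing.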